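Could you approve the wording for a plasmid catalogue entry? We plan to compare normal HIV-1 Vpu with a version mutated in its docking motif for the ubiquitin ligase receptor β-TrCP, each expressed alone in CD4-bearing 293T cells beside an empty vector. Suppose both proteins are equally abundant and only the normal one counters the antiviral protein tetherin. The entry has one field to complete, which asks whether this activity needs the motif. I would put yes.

Yes would be right. Trouble arises when such a mutant is used to claim that the ligase itself is required, because disabling a docking site doesn't identify the partner that matters. Labs disagree on that point for Vpu and tetherin, and anyone making the claim should check their cells by deleting both β-TrCP genes and adding the receptor back. Your field asks only about the motif, and equal abundance rules out a simple shortage of mutant protein. Enter "Requires an intact docking motif in CD4-expressing 293T cells" and submit it.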